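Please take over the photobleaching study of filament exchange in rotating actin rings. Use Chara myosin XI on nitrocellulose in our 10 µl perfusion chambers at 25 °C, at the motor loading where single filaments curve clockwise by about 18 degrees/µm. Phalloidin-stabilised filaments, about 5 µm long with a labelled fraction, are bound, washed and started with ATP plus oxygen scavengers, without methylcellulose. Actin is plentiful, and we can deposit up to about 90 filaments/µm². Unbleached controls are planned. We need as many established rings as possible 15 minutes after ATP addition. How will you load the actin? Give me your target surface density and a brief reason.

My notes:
A curvature of 18 degrees/µm closes a circle in 20 µm, giving a radius of about 3.2 µm. Each 5 µm filament spans a quarter of that track, so an established ring needs many filaments to meet, align and stay together. Without methylcellulose, nothing presses them into bundles and most encounters will be simple crossings. Mere overlap, which starts well below one filament/µm², probably won't suffice. I expect to need several per µm² for rings within 15 minutes.

That makes the maximum tempting, but ring number need not keep rising with actin. At 90 filaments/µm² I would have 450 µm of filament on each square micrometre. With a width of about 8 nm, that covers the surface more than three times over. Filaments would compete for motors and be continually realigned by their neighbours, which could override their individual curvature and produce broad streams or a jammed mat. Separate rings need room to close. One full layer corresponds to about 25 filaments/µm², while 10 gives roughly 40% nominal coverage, with frequent collisions and space to segregate.

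Would that leave too little material? A ring's footprint is about 32 µm², which at 10 filaments/µm² starts with over 300 filaments, so supply is ample. Visibility doesn't push me higher either, since I can set the labelled fraction independently. Phalloidin should prevent appreciable depolymerisation after washing, so I needn't add a surplus for that. Some filaments will detach when ATP arrives, but a 5 µm filament should engage enough motors to keep the loss moderate.

I'll target about 10 filaments/µm², bound without ATP, washed gently to preserve length, and estimated by counting the labelled fraction. I'm reasonably sure an intermediate loading beats the maximum, although my optimum could be off by twofold or so. On the first day I'll therefore flank the target with one chamber at 5 and one at 25, counting persistently rotating rings at 15 minutes before fixing the loading for the bleaching series.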